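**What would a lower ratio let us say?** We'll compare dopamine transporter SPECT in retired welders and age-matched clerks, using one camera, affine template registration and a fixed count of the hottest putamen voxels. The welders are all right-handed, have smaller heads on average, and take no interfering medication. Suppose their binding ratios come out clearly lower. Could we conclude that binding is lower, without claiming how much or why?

**Best answer.** Your groups differ in a dimension that feeds the score, and that can manufacture a difference. Lung cultures with deeper surface liquid can seem slower at transporting particles, possibly just because the journey is longer.

Here, striatal volume rises only as intracranial volume^0.4, so small heads leave registration with oversized striata. A fixed count picks out their brightest centres and inflates the ratio. Scaling the count by the affine determinant to the power 0.6 removes much of that.

To fool you, though, the bias must push towards your result. It raises the welders' ratios, so it could conceal a deficit but couldn't create one. Keep your fixed count and, if they read clearly lower, report lower binding.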